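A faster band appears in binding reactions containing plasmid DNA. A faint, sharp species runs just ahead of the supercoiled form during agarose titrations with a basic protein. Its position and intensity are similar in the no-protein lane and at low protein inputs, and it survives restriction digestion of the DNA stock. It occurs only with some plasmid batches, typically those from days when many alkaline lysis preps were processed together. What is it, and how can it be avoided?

This is almost certainly irreversibly denatured supercoiled plasmid, sometimes called the ghost band. Prolonged exposure to alkali lets the two interlinked strands slip out of register, so they collapse on neutralisation into a compact form that runs fast and resists restriction enzymes. In large batches, the first tubes sit in lysis buffer too long. Its presence without protein rules out a complex.

To avoid it, process about six tubes at a time, start the timer at the first addition of lysis buffer, and neutralise in the same order after two to three minutes, never more than five. Resuspend all the pellets beforehand and mix promptly by inversion. Splitting one culture and lysing for 2 and 20 minutes should confirm the cause.

Remaking affected preps is usually easiest. To rescue a valuable one, treat it with T5 exonuclease, typically for 30 minutes at 37 °C, then clean it up on a column. This removes denatured, nicked and linear DNA while sparing intact supercoils. Gel purification is a fallback, though the bands can be hard to separate.

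Your existing titrations are probably fine qualitatively if the band is faint and unchanged. Use clean batches for quantitative work, because its unpaired regions can bind protein differently.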